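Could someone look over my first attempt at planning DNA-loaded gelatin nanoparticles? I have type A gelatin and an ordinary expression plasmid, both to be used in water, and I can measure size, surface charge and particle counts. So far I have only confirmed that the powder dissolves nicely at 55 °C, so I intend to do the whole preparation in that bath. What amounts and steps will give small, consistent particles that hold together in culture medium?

Use that bath for dissolving, then cool the gelatin to about 37 °C before any DNA goes in. Particles formed at 55 °C typically come out at least twice as wide and much less consistent. Gelatin loses its helical structure above roughly 40 °C and may need it to pack DNA compactly, although that explanation has not been established.

1. Make the gelatin up at 55 °C in purified water at about pH 6. You do not need salt.
2. Dilute the plasmid to 100 µg/mL. Multiply that by your intended gelatin-to-DNA weight ratio to get the gelatin concentration, so 70:1 calls for 7 mg/mL.
3. Let both liquids settle at 37 °C. Check a matching tube with a thermometer.
4. Transfer one volume of DNA into one volume of gelatin, and vortex for 60 seconds at the highest setting.
5. Repeat across 20:1 to 100:1, recording diameter, polydispersity index and zeta potential. Keep a slightly positive or slightly negative formulation that gives 150–200 nm and an index of about 0.2. Never assume the midpoint of two good ratios will work, because it may be neutral and form micrometer clumps.
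6. To prepare the particles for medium, alternate 30 minutes at 55 °C with 5 minutes at 0 °C, four times. Once the complexes exist, this treatment strengthens them, apparently by gelling them, with no chemical crosslinker to attach to your plasmid.
7. Take nanoparticle tracking counts before and after four hours in 37 °C medium, including an untreated control. Expect substantial losses either way, but several times more survivors with cycling.

Treat these settings as a starting point. They rest on a single porcine gelatin, with the temperature and cycling advice each supported at just one ratio, and 23 °C may mix nearly as well as 37 °C. Screen temperature and ratio again for your own gelatin or buffer, and do not assume any of this transfers to desolvation or salt-driven preparations.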